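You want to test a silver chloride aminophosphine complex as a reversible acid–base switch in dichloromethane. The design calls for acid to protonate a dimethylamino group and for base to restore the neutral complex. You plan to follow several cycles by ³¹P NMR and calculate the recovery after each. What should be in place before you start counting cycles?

Verify the acid state first. Triflic acid protonates phosphorus and releases silver from at least one bulky ortho-dimethylaminophenyl phosphine complex, and cooling does not prevent it. If base then reassembled the complex, you could mistake metal loss and recapture for switching at nitrogen.

Use HCl as your starting choice, because it protonates that complex at nitrogen with the metal attached. Add 1 equiv of the 4 M dioxane solution to 10 mg in CD₂Cl₂ at −70 °C. Keep every operation at −50 °C or below, as the product is described as slowly decomposing above this.

Record ¹H and proton-decoupled ³¹P spectra, since undecoupled P–H splitting can resemble silver coupling. If the new signal is unresolved, try −60 and then −50 °C. Leftover starting material can simply mean incomplete conversion.

If you find a ³¹P singlet and a proton doublet of about 500 Hz, silver has departed, so discard this recipe for your ligand. If you find N–H and a new silver-split signal, add precooled base and test reversibility, counting only cycles in which both states retain silver.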